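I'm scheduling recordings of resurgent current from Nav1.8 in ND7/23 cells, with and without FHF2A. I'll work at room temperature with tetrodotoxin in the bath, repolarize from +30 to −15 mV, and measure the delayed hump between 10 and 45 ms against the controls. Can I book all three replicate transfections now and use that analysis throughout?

The cells' own sodium channels would be the obvious worry, but your tetrodotoxin blocks them and spares Nav1.8. What made me pause was identifying a current by its delay, since unrelated processes arriving at the same time would swell the reading. For late timing to mislead in that way, it must favour another current over the target. It does in Nav1.9, where resurgence peaks near 2 ms and a later reading picks up a sustained, FHF-independent current, probably window current.

You are recording Nav1.8, however. Its resurgent current really does peak after roughly 10–45 ms, and is largest near −15 mV, just where you intend to look. Book all three transfections and keep that later window for every replicate.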